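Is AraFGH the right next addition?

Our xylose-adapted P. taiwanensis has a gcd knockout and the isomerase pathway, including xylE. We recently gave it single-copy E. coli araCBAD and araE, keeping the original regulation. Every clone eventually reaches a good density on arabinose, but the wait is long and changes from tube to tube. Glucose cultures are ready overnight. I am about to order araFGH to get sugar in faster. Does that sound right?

Long, unpredictable waits often mean that each tube is selecting mutants that escape something harmful. More transport would leave that harm in place. In your background, araE can hinder arabinose growth even at one copy with its own promoter, and araCBAD suffices.

Hold the order. Delete araE and its promoter from the original stock, and sequence fast isolates from separate tubes for recurring disruptions. If the deletion matches their lag and growth rate, keep it. Reports from other groups are mixed, so check this directly. AraFGH remains untested in this setting.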